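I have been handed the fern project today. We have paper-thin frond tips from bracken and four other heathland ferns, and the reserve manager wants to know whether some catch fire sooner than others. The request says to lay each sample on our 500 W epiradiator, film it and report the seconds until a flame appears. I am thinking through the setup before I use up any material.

Tissue this thin could flame the moment it touches the disc. Every fern would then score about zero, however many replicates I burned, so I need gentler heating. I will support the samples on wire mesh 1 cm above the disc and check with a thermocouple that the empty mesh is at 370–400 °C. For grass leaves, that means delays of roughly 1–4 s. The evidence is limited and ferns may differ, so I will try my extreme samples first, raising the mesh for instant flames or lowering it for smouldering, and then lock the height.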